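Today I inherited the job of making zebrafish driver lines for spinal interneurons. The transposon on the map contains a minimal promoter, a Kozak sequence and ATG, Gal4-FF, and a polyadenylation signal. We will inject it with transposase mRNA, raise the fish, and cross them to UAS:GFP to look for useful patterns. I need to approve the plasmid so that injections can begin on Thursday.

Is Gal4-FF strong enough for this? It can leave a small screen empty when it lacks a start codon and must be made as a fusion to a trapped protein, probably because too little activity results. In that design I would default to Gal4-VP16 and compare the two in injected embryos before raising any.

This map, however, gives Gal4-FF its own promoter and ATG. It will be translated as a free protein, and it works well in that form. I am approving the plasmid unchanged, and we will inject on Thursday, raise founders and cross them as planned.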